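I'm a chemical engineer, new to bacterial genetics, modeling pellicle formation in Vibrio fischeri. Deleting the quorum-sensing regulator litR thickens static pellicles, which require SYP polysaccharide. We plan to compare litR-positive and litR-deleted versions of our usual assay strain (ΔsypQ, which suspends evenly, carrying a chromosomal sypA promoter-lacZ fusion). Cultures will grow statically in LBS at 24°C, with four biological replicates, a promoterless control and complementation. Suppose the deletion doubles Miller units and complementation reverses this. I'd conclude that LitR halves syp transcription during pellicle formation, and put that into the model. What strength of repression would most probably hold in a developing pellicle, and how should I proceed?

A doubling should be measurable with four replicates. Your promoterless control accounts for background activity, and complementation makes a stray mutation unlikely. Even suspension also protects the optical density reading that Miller units depend on. So I'd believe that LitR lowers sypA promoter activity about twofold in the strain you assayed.

Your model, though, describes a pellicle, and that strain cannot make one. SypQ is a glycosyltransferase needed to produce the polysaccharide, which is why the mutant suspends so conveniently. Could that matter when both of your strains lack it? It cancels out only if LitR acts equally strongly with and without SYP production. Cells in a pellicle are packed at the air surface, with different oxygen, nutrient and autoinducer exposure from cells dispersed through a static culture. Interrupting polysaccharide assembly may also disturb the envelope and feed back on the signaling that controls syp. Complementing litR tests none of this, because sypQ is still missing.

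The direction is harder to call. Crowding could raise LitR activity and strengthen repression. However, syp is driven mainly by SypG and its upstream sensor kinases, whose input in a forming biofilm could swamp a modest, possibly indirect LitR effect. Nor does the thicker pellicle require more syp transcription, since LitR could act on later steps or other matrix components while SYP remains essential.

My best guess is therefore repression weaker than twofold in a developing pellicle, possibly close to none. I'm only moderately confident of that direction, but quite sure this assay alone cannot supply the parameter. Before fixing it, repeat the comparison with sypQ intact, alongside your current pair, sampling as pellicles form. Normalize the harvested pellicle activity to total protein so that clumps cannot distort it. Meanwhile, let the model's repression factor range from one to two.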